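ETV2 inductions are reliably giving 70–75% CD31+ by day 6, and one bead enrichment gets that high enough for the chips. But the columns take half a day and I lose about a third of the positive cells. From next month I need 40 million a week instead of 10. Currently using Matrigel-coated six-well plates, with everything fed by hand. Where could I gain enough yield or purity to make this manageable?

I would move to flasks and make larger, less frequent batches to freeze. At your current recovery, 40 million purified cells requires about 85 million harvested. Raising recovery to 85% cuts that to about 65 million.

1. Find the lost cells by staining the flow-through and counting each fraction. Positives in the flow-through suggest too few beads or overloading, while a missing balance suggests clumping or wash losses. Use DNase during dissociation, strain at 40 µm, and size columns by positive cell number. Running them in parallel saves the most time.
2. Switch to Matrigel-coated T175 flasks, each replacing three plates. Keep cells and medium per cm² constant, and validate one flask first.
3. Expand after enrichment for one or two passages with 50 ng/mL VEGF and 10 µM SB431542. Two doublings would cover your whole increase, provided the cells still perform on chips.
4. Test three seeding densities, with and without replating around day 4. If purity reaches your chip threshold, drop the beads.

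If columns remain the bottleneck, try column-free magnetic separation, which scales easily, but check that retained particles don't disturb imaging or attachment.

Start with recovery and expansion this month, since neither changes your reliable induction. Freeze chip-sized aliquots, allow for thaw losses, and aim to have two weeks' supply banked before demand rises.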